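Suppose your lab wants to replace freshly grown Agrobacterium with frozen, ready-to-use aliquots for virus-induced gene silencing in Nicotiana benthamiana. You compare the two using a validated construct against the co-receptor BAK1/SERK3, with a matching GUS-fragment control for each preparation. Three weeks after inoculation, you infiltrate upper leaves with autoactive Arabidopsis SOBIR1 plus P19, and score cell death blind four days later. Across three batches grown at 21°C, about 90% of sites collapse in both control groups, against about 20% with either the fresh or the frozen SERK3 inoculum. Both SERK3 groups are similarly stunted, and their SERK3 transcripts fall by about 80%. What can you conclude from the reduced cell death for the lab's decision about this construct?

The controls tell us first that the assay works. About 90% of sites collapse after either GUS inoculum, so SOBIR1 is active and the frozen preparation does not itself suppress the response. Against that background, both SERK3 inocula bring collapse down to about 20%.

Could the scoring or growing conditions have misled you? Scoring was blind, the effect is large, and it held across three batches at a temperature suitable for silencing. Viral infection alone cannot explain it, because the controls carry the virus too. P19 suppresses silencing, but it arrives three weeks after inoculation and goes into every group. Any recovery of SERK3 would tend to restore death.

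The stunting deserves more thought. SERK3-silenced plants differ from controls in growth as well as signalling, and their leaves might take up less inoculum or make less SOBIR1 protein. Reduced death alone therefore cannot prove that SOBIR1 needs SERK3 to signal. If that were your claim, protein accumulation would matter.

But your decision is whether frozen bacteria deliver an already validated construct as well as fresh ones. For that, the relevant comparison is between the two SERK3 groups, and they are equally stunted, equally protected and equally depleted of transcript. Even if altered leaves contribute to the protection, both preparations reproduce that consequence of silencing. The 80% fall in transcript also supports the match without depending on SOBIR1 expression at all.

Might the frozen aliquots contain fewer living bacteria, with viral spread making up the difference? They might, but a loss that leaves silencing unchanged at your working dose and time does not undermine their use.

I would switch to frozen aliquots for this construct, reading the reduced cell death as good evidence that they silence about as effectively as fresh cultures under your conditions. I am confident enough to do so without another experiment. Keep the matching GUS control in routine runs, so that any fading of the effect with longer freezer storage shows up as a narrowing gap.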